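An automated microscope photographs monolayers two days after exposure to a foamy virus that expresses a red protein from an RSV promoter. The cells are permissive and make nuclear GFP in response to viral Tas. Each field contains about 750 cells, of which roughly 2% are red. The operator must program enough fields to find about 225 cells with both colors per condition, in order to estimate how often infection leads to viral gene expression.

Program about 150 fields per condition, on the assumption that only a tenth of red cells will have green nuclei.

This number follows from the two events that color a cell. First, a genome arrives and its RSV promoter makes red protein, with probability f. Second, Tas expression starts from the weak internal promoter, with probability p among red cells. Silent or defective genomes can complete the first event without the second, even in permissive cells.

Imaging M fields of c cells therefore yields k = M × c × f × p double-positive cells. Rearranging gives M = 225/(750 × 0.02 × 0.1) = 150. Binomial counting gives p a relative standard error of about sqrt((1 − p)/k), here 6%. Guessing that half will turn green would suggest 30 fields and deliver only about 45 cells.

Linking the red protein to Tas would raise the overlap merely by making inactive infections invisible, so keep the independent marker.

The starting value of one tenth rests on narrow evidence. Measure f and p in a lightly infected pilot well, and recalculate M for each condition.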